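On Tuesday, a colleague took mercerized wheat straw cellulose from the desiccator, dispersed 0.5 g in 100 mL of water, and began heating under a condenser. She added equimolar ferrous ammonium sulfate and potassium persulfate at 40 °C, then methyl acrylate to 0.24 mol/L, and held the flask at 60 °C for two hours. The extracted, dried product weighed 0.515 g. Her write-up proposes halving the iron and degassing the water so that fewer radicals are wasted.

Both proposals address radical loss, but the likelier trouble is that the straw never reswelled. Mercerized cellulose can be almost unreactive after drying, probably because closed pores keep reagents from the grafting sites. Her 3% gain fits that explanation.

She should stir the same amount of fiber slowly in the 100 mL of water for 24 hours at room temperature, then run her reaction in that water in the fume hood. This change alone can raise grafting more than tenfold. The iron should stay equimolar, as halving it may reduce the yield. Degassing is unlikely to help with this initiator under a condenser.

Because the effect is not established for every fiber, she should run soaked and unsoaked portions in replicate and lengthen the soak until the gain stops rising. Each product needs a water wash, 72 hours of Soxhlet extraction with acetone, and drying. Percent grafting is then 100 times the mass gained divided by the starting dry mass. If it remains low, temperature, persulfate, and reaction time deserve attention before oxygen does.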